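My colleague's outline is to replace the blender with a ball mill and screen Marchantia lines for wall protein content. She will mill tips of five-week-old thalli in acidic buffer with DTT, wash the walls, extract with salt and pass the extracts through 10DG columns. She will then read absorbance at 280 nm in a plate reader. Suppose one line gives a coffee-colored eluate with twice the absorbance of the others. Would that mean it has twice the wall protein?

That reading would not establish a difference in protein. A coffee-colored eluate has browned, and the dark material can itself absorb at 280 nm. Tips of this age brown severely at pH 4.6 with DTT in the buffer, and 10DG columns do not remove the color. Neither precaution makes the absorbance specific to protein, and using a mill doesn't change that.

The revision belongs in the milling jar. Tissue ground with 10 mM TCEP, 20 mM DTT and polyvinylpolypyrrolidone (PVPP) yields light brown extracts suitable for proteomics. TCEP is a likely reason, although the other components or timing may share the credit.

She should mill duplicate portions of one line, several grams apiece, in that mixture and in 20 and 30 mM DTT. All need the same PVPP, say 1%, the same timing and a final pH of 4.6. An additional pair should use the mixture unadjusted, with its pH measured. She should judge yield against protein standards on a stained gel, then run the screen in a condition that gives pale extracts and strong, consistent bands.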